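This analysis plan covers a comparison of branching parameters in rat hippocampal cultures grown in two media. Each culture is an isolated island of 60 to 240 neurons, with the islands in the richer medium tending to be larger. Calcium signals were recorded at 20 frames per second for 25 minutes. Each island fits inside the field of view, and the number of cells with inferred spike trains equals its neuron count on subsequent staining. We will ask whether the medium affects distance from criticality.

Unequal neuron counts can distort multistep regression when a fixed subset of a larger network is recorded in slow frames, since smaller subsets then underestimate m. Here every neuron in each network is recorded, so no subsampling occurs, and the counts reflect real island sizes. We will therefore use all cells without matching counts. For each island, we will sum spikes into A(t), regress A(t+k) on A(t), and fit the slopes to r_k = b·m^k over common lags. After the usual stationarity checks, we will compare media using one m per island.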